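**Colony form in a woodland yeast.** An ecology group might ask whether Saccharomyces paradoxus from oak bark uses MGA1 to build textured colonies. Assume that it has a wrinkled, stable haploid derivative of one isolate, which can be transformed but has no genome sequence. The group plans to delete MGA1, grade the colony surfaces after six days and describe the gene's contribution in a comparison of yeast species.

The customary test compares the knockout with its parent, but that cannot expose a shared mutation that magnifies the deletion's effect. This happens in Heitman-lineage Σ1278b haploids of Saccharomyces cerevisiae. There, losing RIM15 barely alters colonies by itself, yet makes the weak or undetectable smoothing from an MGA1 deletion plain. One standard parent, MLY40α, carries a premature RIM15 stop.

Whether S. paradoxus behaves alike is unsettled. If it does, a defective RIM15 in this isolate could make a peculiarity of one strain look like a difference between species.

Sequence the parent's whole RIM15 coding region, since a wild isolate need not share the laboratory mutation. Keep knockout and control at the same ploidy and mating type. If the gene appears intact, make the usual comparison and report it for that isolate.

If you find a stop or frameshift, the first thing to try is repairing it in both parent and knockout, then growing all four strains together. Keep the original conclusion if the defect persists unchanged. If it diminishes, report an interaction and use the repaired pair for the species comparison.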